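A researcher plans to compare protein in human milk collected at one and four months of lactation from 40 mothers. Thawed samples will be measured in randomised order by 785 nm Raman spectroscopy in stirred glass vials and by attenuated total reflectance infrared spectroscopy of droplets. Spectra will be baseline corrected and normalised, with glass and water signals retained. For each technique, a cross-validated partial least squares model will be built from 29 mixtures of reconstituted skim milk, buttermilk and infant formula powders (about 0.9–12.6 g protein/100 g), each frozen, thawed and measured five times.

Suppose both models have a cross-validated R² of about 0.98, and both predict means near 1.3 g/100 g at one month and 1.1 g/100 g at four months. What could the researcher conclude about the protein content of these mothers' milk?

The obvious reading is that protein falls by about 15%, a biologically plausible change supported by two well-fitting models.

However, R² reflects performance across the whole calibration range. If the standards have a standard deviation of roughly 3.5 g/100 g, an R² of 0.98 implies an error of roughly 0.5 g/100 g, more than twice the difference sought. Averaging 40 mothers reduces random error but leaves bias. Human milk lies at the very bottom of this range and differs from bovine powders in its proteins, fat globules and abundant oligosaccharides. A constant offset would cancel between visits, but oligosaccharides decline during lactation and fat varies, so either could be misread as a protein change. Agreement between techniques offers limited reassurance because both use the same standards and respond to these constituents.

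The limitation therefore holds: protein may well have fallen, but these models establish neither the concentrations nor the 0.2 g/100 g decline. The researcher should validate or recalibrate with human milk from both visits, using amino acid analysis or Kjeldahl corrected for non-protein nitrogen.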